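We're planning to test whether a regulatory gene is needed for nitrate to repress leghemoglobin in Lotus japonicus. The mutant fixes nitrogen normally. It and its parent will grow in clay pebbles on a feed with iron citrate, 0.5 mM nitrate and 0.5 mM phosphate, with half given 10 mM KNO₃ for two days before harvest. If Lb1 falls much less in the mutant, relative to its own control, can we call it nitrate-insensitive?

Top answer: Each of your fold changes rests on a control that is receiving the stimulus. A system can show little further response either because it cannot respond or because it already has. Enzymologists face this with human UDP-glucose dehydrogenase, which picks up an inhibitory metabolite from the bacteria used to make it. Its sluggish start looks like an intrinsic property, but reflects inhibition already in place.

Your feed could be imposing that kind of prior repression. A mutant that was unusually sensitive might be nearly shut down before treatment, and you'd give it exactly the wrong label. That is only a possibility for your line and for continuous feeding. In ordinary Lotus, though, 0.5 mM nitrate allows nodulation while more than halving Lb1 transcripts in two days.

Grow both genotypes without nitrogen from inoculation. During the final two days of week four, give each 0, 0.5 or 10 mM KNO₃, with a matching KCl group. Compare normalised expression levels as well as fold changes, and call the mutant less sensitive only if it also falls less than its parent from a nitrate-free baseline.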